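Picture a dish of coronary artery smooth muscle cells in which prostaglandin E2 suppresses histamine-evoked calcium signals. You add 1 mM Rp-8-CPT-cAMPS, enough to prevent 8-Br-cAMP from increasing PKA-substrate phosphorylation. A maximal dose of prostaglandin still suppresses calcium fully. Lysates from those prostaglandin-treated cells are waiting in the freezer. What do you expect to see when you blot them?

You should expect the bands to fade partway. It is tempting to copy the calcium answer across, but reserve belongs to the thing you measure. One small, saturated PKA pool may suffice to restrain calcium, while your antibody surveys the whole cell.

So subtract basal signal, divide the prostaglandin response with inhibitor by that without, and take one minus the ratio. That is the fraction lost. Then vary the prostaglandin dose for both readouts to see which saturates first. Do check, because those local pools have been inferred from few experiments.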